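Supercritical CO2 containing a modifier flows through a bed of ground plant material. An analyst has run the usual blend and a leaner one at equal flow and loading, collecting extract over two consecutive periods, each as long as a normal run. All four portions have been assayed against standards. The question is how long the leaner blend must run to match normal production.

Suppose a fluid can reach an amount A per gram and removes it in proportion to what remains. With F = flow × time / plant mass, dY/dF = k(A − Y), so Y = A(1 − exp(−kF)).

Write r = exp(−kF) for one period. The first portion contains m1 = A(1 − r) per gram of plant, and the second contains m2 = Ar(1 − r). Therefore r = m2/m1 and A = m1/(1 − r).

Calculate these separately for each blend. Borrowing the usual blend's A would guarantee catch-up on paper, although a leaner fluid may reach less of the solute.

Doubling multiplies the lean yield by 1 + r, using its own r. A value near 0.1 means little gain, whereas a large value means time helps substantially. Matching a target T takes ln(1 − T/A)/ln(r) periods, and no duration suffices if A is below T.

Reports differ on which outcome to expect, and two portions cannot test the curve's shape. Confirm with finer fractions, especially when r approaches 1, and check a low plateau by re-extracting the residue with the usual blend.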